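Why should giving a process more time ever yield less? When two reagent streams merge to coat graphite with an organic film, slowing the flow thickens the coating at first, and then thins it. Iodine, a byproduct, probably gathers in the sluggish liquid and captures the radicals that build the film.

Breast cancer cells kept for days in the same medium may hardly respond to the hormone estradiol. Their own secretions probably stimulate growth and dull the hormone's effect, and changing the medium daily strengthens the response. In both cases, something the system makes seems to take charge because it stays.

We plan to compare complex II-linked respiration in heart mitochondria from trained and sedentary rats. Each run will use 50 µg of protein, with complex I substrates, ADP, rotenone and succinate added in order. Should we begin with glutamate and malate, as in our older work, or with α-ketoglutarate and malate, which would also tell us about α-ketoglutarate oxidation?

This run also keeps its products, so the last rate may be limited by what came earlier. The counterpart of iodine is oxaloacetate, which inhibits complex II. It would lower succinate rates and could conceal a training effect, as stale medium conceals a hormone effect. Because it forms inside the mitochondria, however, the practical way to remove it is chemical. Aspartate aminotransferase consumes it when given glutamate, and tends to produce it when given α-ketoglutarate.

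In mouse brain mitochondria, an α-ketoglutarate start depresses the succinate rate despite rotenone and can hide group differences, probably by this route. For rat heart that remains a suspicion, but it favours glutamate. Begin with 10 mM glutamate and 2 mM malate, and follow ADP with about 1.5 µM rotenone and 10 mM succinate. Run α-ketoglutarate separately on each preparation. If the suspicion is right, those runs should give lower succinate plateaus.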